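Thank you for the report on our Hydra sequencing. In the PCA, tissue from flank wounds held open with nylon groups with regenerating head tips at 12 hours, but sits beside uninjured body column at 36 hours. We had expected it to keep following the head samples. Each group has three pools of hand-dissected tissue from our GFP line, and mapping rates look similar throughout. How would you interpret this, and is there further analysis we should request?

Most likely, the flank wounds began a response shared with head regeneration, but did not sustain it. Check your GFP line's background: most transgenics derive from AEP, which can activate Wnt genes at these wounds without forming heads. Nylon prolongs the injury response, so clustering at 12 hours need not mean commitment to a head. Reversion is also likely in any strain if the original head was left on, since it inhibits new organisers.

The main alternative is dilution. A few wounds may have formed heads but been swamped in the pools, or healed sites may have been dissected less accurately. Neither PCA nor mapping rates can separate these possibilities.

I would first request plots for each pool of head genes (Wnt3, Wnt9/10c, Brachyury and Sp5), injury genes (fos and jun) and foot markers. Add a direct comparison of flank against uninjured column at 36 hours, and a head score built from genes enriched in your 36 hour tips. A modest, coordinated rise would suggest dilution or a weak persisting response, while baseline values favour reversion without excluding rare heads. The PCA loadings will show whether injury genes drove the early grouping.

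Before sequencing more, wound about 30 intact GFP animals and 30 without head and foot, and count ectopic tentacles on days four to six. Include Basel without head and foot as a positive control. If only Basel responds, suspect your line's background and use Basel or 105 for this experiment. Wnt3 in situs on siblings at 36 hours would reveal whether a minority retain an organiser.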